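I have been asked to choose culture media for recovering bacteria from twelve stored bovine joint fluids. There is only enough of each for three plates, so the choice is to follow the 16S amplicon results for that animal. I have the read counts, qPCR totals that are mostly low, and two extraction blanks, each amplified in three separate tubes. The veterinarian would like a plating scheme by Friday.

My plates will be only as good as my species lists. Crossing off whatever the blanks contain could leave me culturing for reagent DNA. Minor contaminants average a copy per PCR or less, so chance can put one in a joint fluid reaction and none in a blank.

First I'll see whether the separately amplified blanks share a dominant contaminant. If so, I'll drop clusters under 50 reads and list each blank's five leading taxa. Whichever of these is most abundant in a given fluid sets that fluid's benchmark, C.

Organisms above C get first claim on the plates, even if the blanks hold traces of them. Those between 0.2 × C and C get a spare plate, as merely likely, provided every blank lacks them. Anything lower won't influence my media, however plausible it sounds.

Where there is no consistent benchmark, I'll accept the profile only if the load is substantial. Otherwise I need replicate PCRs before using up fluid, and will target only recurring taxa that the controls don't explain. I should also warn the veterinarian that bacteria picked up during needle insertion could still pass.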